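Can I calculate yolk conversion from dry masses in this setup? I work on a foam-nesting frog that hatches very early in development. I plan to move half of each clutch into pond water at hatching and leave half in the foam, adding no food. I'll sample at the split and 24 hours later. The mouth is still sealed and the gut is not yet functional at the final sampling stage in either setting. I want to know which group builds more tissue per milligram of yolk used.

The sealed mouth and nonfunctional gut at your last sample settle this. Your larvae cannot feed during the experiment, so the standard yolk budget is appropriate.

Unfed larvae become harder to interpret when they are able to swallow. In *Leptodactylus fragilis* moved to apparently clean water at about 12 days old, the guts fill with brown material within two days, while siblings on land stay packed with yolk. Those larvae probably take something in, so their guts need inspecting before growth is credited to yolk alone. Yours finish before eating is possible, whatever is floating in the pond water. You have no need for gut smears or a filtered-water control.

Here is how to proceed.

1. Assign siblings at random, and hold the two treatments at the same temperature. Use several clutches, since clutches are your replicates.
2. At the split, euthanize a baseline sample from each clutch. Rinse off foam and debris, then separate yolk from the remaining tissue.
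3. Dry both fractions to constant mass and weigh them. If individuals are too light for your balance, pool a fixed number and convert to mass per larva. Dry mass matters because water uptake can make a larva bigger without adding tissue.
4. After 24 hours, process both treatments in exactly the same way.
5. For each clutch and treatment, calculate efficiency as (final tissue dry mass − starting tissue dry mass) ÷ (starting yolk dry mass − final yolk dry mass).
6. Compare water and foam within clutches. Give the amount of yolk consumed as well, so readers can distinguish faster use from more efficient use.

Describe the comparison as water versus foam, since the move changes several conditions together. Then go ahead and report the tissue gained in both groups as growth from yolk.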